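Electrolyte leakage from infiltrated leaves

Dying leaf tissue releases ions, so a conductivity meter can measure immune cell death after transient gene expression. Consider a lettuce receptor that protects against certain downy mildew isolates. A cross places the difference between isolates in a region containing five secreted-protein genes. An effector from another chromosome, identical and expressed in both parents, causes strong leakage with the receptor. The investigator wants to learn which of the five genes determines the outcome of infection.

Both parents make something the receptor detects, so the colonising parent may also make a protein that suppresses the response. The cross would map that protein and reveal nothing about the shared effector. Infiltrated with only the receptor, a suppressor would look inert.

Design the first experiment with two patches for each parental allele. One receives receptor and candidate, to test recognition. The other receives receptor, known effector and candidate, giving conductivity S. On the same plant, measure receptor alone, B, and receptor with effector, D, alongside matching patches without receptor. Use lettuce lacking the receptor, because another species might lack its signalling partners. Keep the effector's Agrobacterium dose constant and equalise total density with a neutral construct.

Fractional rescue is (S − D)/(B − D). Although death raises conductivity, zero still means no protection and one means full protection.

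Look for a gene whose colonising allele lowers leakage, even partly, while its other allele does not, with neither changing background leakage. Because overexpression can mislead, check that these alleles also predict which isolates infect.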